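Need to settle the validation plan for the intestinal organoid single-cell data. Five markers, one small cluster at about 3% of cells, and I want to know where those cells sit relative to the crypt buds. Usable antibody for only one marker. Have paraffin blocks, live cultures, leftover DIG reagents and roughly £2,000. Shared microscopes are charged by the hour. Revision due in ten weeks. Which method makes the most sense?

I'd use multiplexed HCR RNA-FISH on whole organoids from your live cultures. It shows whether the markers coincide in the same cells while keeping the buds intact. Thin sections would often miss a 3% population or lose its position.

Run two three-colour panels, each containing your most specific marker plus two of the others. Bud shape and DAPI give you position, and a follow-up pairing that marker with a crypt marker such as Olfm4 can confirm it. Choose amplifiers so that the same three serve throughout, and aim for 20 or more probe pairs per gene. Get quotes now, reserving about £600 for imaging. If commercial sets exceed the remainder, oligo pools with purchased hairpins are cheaper.

Release organoids from the matrix with cold recovery solution, fix in 4% formaldehyde for 30 to 60 minutes, and permeabilise in methanol. Hybridise overnight at 37°C and amplify overnight at room temperature. Coat tubes and tips with BSA to limit losses, and match the culture age and medium to the sequenced samples. Include a no-probe control and an abundant positive, and expect luminal debris to autofluoresce.

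Allow three weeks for delivery, two for a pilot and three for replicates, leaving two for writing. Image 15 to 20 organoids from each of three independent cultures, selected on DAPI alone. Score co-expression and distance from the bud tip, compared with that of all cells. Time a pilot stack before booking and analyse offline. Meanwhile, run your antibody on the paraffin sections for independent protein evidence.

If the pilot is still weak at week five, switch to RNAscope on the blocks for the best two markers, ideally through a core with an open kit, since cost is the obstacle. Start there if the transcripts are all scarce. DIG in situs are the cheapest fallback for locating abundant markers, but won't readily establish co-expression.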